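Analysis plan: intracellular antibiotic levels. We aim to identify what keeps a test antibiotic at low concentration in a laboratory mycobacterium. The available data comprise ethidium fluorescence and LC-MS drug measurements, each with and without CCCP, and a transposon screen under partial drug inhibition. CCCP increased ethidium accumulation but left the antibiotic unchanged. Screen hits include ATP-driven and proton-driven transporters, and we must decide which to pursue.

Both classes will be retained. A CCCP dose that raises ethidium can miss another compound's export, even by a pump from a proton-driven family. Evidence for this is limited, so we will recheck at matched cell density and timing, reporting any null only as "no detectable CCCP effect."

Candidates whose knockdown sensitizes cells will be depleted by CRISPR interference for 18–24 hours, alongside non-targeting and same-family non-hit controls. Half of each culture will then be fixed for one hour in paraformaldehyde (4% for LC-MS, 2% for ethidium). Fixation must abolish ethidium's CCCP response while preserving a known wall defect's effect.

After four hours with 20 µM drug and two cold washes, we will calculate A = pellet signal / (initial medium signal × optical density), normalizing signals to an internal standard. The primary endpoint is R = A(depleted) / A(undepleted), calculated separately for live and fixed cells across biological replicates. R above one only in live cells will suggest efflux. Elevation in both will suggest leakiness, without excluding efflux.

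Assigning a pump will also require unchanged calcein AM accumulation and reversal of drug accumulation by guide-resistant active protein, but not by a similarly expressed inactive mutant.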